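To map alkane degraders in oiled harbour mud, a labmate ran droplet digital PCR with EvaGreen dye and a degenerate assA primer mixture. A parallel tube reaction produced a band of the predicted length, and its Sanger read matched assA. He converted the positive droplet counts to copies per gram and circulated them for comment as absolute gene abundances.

These counts may be inflated. EvaGreen, like SYBR, detects any double-stranded product, so unrelated genes can make droplets positive. Similar-sized, individually rare products escape both the gel and Sanger checks.

He should run uncontaminated mud from the harbour and deep-sequence products from high, low, and background samples. After identifying sequences against a general database and a reference tree, he should multiply each count by its fraction of target reads, purely as a sensitivity check. If that fraction is low or the excess over background vanishes, the primers need redesigning. Meanwhile, he should report apparent copies.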